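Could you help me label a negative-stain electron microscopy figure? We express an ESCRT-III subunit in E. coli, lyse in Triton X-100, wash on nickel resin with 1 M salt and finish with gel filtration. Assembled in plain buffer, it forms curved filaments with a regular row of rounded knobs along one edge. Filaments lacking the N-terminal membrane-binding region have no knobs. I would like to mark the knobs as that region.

Hold off on that label, because deleting a membrane anchor also removes whatever it carries. Bacterial lipid may survive detergent lysis, salt and columns, and it would repeat wherever the anchor does. The evidence for such clusters rests on imaging and deletions, so check your own samples chemically.

The key step is to extract each construct and a buffer blank with chloroform and methanol. Use mass spectrometry to look for phosphatidylethanolamine, phosphatidylglycerol and cardiolipin, and for Triton, which could also form knobs. Measure phosphorus in the washed organic phase to estimate phospholipid per subunit, with a lipid spike for recovery and standards for the detection limit.

If you find lipid, wash the resin-bound protein with CHAPS, remove the detergent and confirm that the lipid has gone and filaments still form. Then make new grids. Knobs that disappear and return with added lipid are very likely lipid. If sensitive assays find nothing and the knobs are uniform and sized to fit the deleted region, your label is reasonable.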